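The serum marker CTX is meant to report how actively bone is being resorbed. In dense-boned mice it can be high despite nearly inactive resorbing cells, probably because there are so many, so activity is better measured per cell.

Gene-based maps of hearing in finches also pick up something extra. Song makes birds hop, and movement induces the mapped gene, so still birds must be compared. Each readout needs a second contributor held level.

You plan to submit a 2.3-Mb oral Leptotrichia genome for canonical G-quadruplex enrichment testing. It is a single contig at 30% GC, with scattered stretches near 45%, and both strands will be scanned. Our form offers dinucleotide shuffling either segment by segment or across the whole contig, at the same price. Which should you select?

The options differ in whether controls keep your sample's unevenness, and any contributor missing from controls gets reported as signal. Like extra cells or extra hops, locally abundant guanine raises the reading unaided, because chance motifs increase disproportionately with it. Whole-contig shuffling removes that contribution from the controls alone, exaggerating your enrichment.

Select the segment option and enter 1 kb. Seemingly surplus motifs in low-GC genomes often sit in G-rich patches at least that long, so this setting can reverse the verdict. Request 1,000 randomizations, a 200-bp sensitivity run and the whole-contig figure for reference. If only the whole-contig test shows an excess, describe it as shared with the surrounding sequence.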